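A standard antibody against the germ cell protein Vasa stains the Drosophila melanogaster version but not the simulans one. In hybrid ovaries, young germ cells may show only the latter, so occupied regions look vacant.

Antithrombin, likewise, binds just some of the 3-O-sulfated motifs in the sugar chain heparan sulfate. An enzyme knockout can erase binding while most of that modification survives. Both probes see one form and get read as seeing all.

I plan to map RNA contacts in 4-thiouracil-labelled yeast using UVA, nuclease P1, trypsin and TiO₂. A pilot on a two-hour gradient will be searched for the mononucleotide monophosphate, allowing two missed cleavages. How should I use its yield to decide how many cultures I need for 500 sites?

That estimate would also rest on a single recognised form, with any others counted as zero. My search mass is the antibody, and differently modified peptides are the simulans Vasa. I would underestimate the yield and book extra cultures, all with the same blind spot. Unlike a stained ovary, though, my files need only another search.

What to add is a matter of observation, so far from one laboratory. Despite P1's monophosphate products, the leading adduct can be a mononucleotide diphosphate. It withstands protein phosphatase, which points to the nucleotide as the extra phosphate's home. I'll search +385.9916 Da together with +306.0253 Da, check that the heavier class persists in a lambda phosphatase aliquot, and budget cultures from the combined count of distinct sites.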